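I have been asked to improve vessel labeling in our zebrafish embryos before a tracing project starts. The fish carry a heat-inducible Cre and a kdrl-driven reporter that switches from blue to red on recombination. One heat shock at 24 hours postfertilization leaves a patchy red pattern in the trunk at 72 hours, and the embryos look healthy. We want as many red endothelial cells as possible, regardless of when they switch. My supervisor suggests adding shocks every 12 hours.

Could further shocks cost me the signal I already have? That is a real risk when heat drives a specification factor that normally acts briefly. With Etv2, one pulse turns on a kdrl reporter in fast muscle, whereas four pulses 12 hours apart leave essentially no ectopic signal and dim the native vessels too. Repetition turns a short developmental instruction into something close to sustained exposure.

Our heat shock drives Cre, though. It removes a DNA cassette and gives the cell no instruction about its fate. The switch is permanent, so recombined cells stay recombined, and each later shock gives the remaining cells another chance. Sharing a promoter and a water bath with the Etv2 experiment gives me no reason to expect the same loss.

I will follow the suggestion and shock at 24, 36, 48 and 60 hours. I will score the red fraction of trunk endothelium once the last cells have had time to become fluorescent, with our usual unheated siblings for leakiness and a routine health check. Labeling should rise and then level off.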